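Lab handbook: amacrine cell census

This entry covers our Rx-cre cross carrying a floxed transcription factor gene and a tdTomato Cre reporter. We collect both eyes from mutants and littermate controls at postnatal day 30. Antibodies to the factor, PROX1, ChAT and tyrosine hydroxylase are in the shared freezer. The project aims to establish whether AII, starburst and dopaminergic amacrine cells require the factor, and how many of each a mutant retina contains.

The priority is to count where the gene is really gone. Rx-cre can recombine fully in nasal retina and incompletely elsewhere, so conventional dorsoventral sections include normal cells that mask the phenotype.

1. Mark the dorsal surface before enucleation and label the tube left or right. Without both, you cannot reliably identify nasal.
2. Stain oriented wholemounts for the factor, using tdTomato as supporting evidence. The nasal bias is an observation from one colony and one floxed gene, so follow our map if it disagrees. Choose regions by deletion alone, since choosing by cell loss is circular.
3. Embed one eye for nasotemporal cutting and keep sections at or near the optic nerve head. This plane captures the best-deleted tissue at a reproducible position.
4. Treat fully deleted nasal retina as the primary result, and tabulate temporal fields separately. Pooling weakens the effect, because a cell-autonomous loss appears as roughly the true loss multiplied by the recombined fraction. Match region and eccentricity in controls, since normal density varies with both.
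5. Wholemount the second eye for totals. Count a central and a peripheral field of about 0.045 mm² in every quadrant, and multiply mean density by retinal area. Save the quadrant values, because the total includes mosaic tissue. Count dopaminergic cells over the entire retina, as they are too sparse for small fields.
6. Score types individually, because general markers can conceal the loss of one. Identify AII cells by bright PROX1 nuclei bordering the inner plexiform layer. Verify losses with an independent marker, in case only marker expression changed.
7. Co-stain the remaining cells for the factor, provided their type expresses it in mature controls. Positive cells escaped recombination. Negative cells demonstrate that the type can exist without the protein.
8. Assess suspected indirect losses in all four quadrants, because these need not coincide with local deletion.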